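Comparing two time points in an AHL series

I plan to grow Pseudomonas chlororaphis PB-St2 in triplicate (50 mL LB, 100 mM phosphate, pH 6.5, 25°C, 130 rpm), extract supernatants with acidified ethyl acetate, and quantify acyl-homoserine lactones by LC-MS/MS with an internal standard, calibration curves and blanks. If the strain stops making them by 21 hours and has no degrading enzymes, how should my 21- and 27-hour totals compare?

Suppose the 27-hour total came out much lower and was taken as evidence of a degrading enzyme, despite good calibration, clean blanks and a steady internal standard. Those controls cover the analysis, but cannot see what happened in the flask before sampling. The candidate there is chemical opening of the lactone ring. Pseudomonas growing on the amino acids in LB releases ammonia, and unbuffered cultures can exceed pH 8, where short-chain acyl-homoserine lactones are lost within hours. Brief extraction with acidified solvent would not reliably close the rings again.

That failure needs substantial alkalinisation, however, and this medium contains 100 mM phosphate starting at pH 6.5. Roughly two-thirds of the buffer is in its acidic form, available to absorb base. As a rough estimate, 20 to 30 mM of net alkali would bring the pH only to about 6.9 to 7.1. Halving the pool between samples would require a six-hour half-life, whereas near neutrality at 25°C the half-life should be roughly a day or longer. That implies a loss of a few percent to about 15%. Reading the pH at both harvests would confirm that the buffer held.

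A second unseen step is extraction, if the internal standard is added afterwards. Recovery of the more polar molecules may be incomplete, but two similar late-culture supernatants processed identically should lose similar fractions, leaving their ratio largely intact.

With synthesis stopped and no degrading enzymes, the 21- and 27-hour totals should therefore be about equal, with the later one perhaps slightly lower from slow hydrolysis. A large fall, such as a halving, would not be expected from the medium alone and, with the pH still near 7, would justify questioning the assumption that the strain cannot degrade them.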